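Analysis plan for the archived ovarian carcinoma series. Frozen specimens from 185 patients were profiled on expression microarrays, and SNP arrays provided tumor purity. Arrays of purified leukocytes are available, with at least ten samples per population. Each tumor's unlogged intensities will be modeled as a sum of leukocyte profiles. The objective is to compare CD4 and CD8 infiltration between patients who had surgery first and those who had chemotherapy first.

We will select immune genes inversely correlated with purity (r ≤ -0.2, P ≤ 0.05), batch-correct all arrays jointly, and build median references, retaining one of any pair correlated at 0.9 or above. After excluding each reference's top 1% of signature genes, we will fit by nonnegative least squares.

That exclusion misses genes that are exceptionally bright only in tumors. As with sequencing, these can dominate squared error and make similar cell types trade signal.

Before comparing groups, we will therefore compute the Pearson correlation of CD4 and CD8 across all specimens. While r ≤ -0.3, we will identify each tumor's brightest remaining signature gene, exclude the union from all tumor and reference arrays, and fit again. Group comparisons will use the final coefficients.

We will report excluded genes and starting and ending correlations, and verify that most genes, including subset markers, survive. Persistent anticorrelation or exhausted markers will lead to a combined T cell score. Because crossing this heuristic threshold does not demonstrate accuracy, validation will rely on subset immunostaining.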